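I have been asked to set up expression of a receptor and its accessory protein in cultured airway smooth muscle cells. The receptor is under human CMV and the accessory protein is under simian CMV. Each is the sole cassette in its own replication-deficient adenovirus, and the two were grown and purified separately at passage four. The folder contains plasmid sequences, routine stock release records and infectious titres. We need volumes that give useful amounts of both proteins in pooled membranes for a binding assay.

Seeing those two promoters together makes me check where they sit. When human and simian CMV lie in tandem in one adenoviral genome, they can recombine during growth despite being only about 61% identical. The gene between them may be mostly lost by the third passage. In that layout I would want an unrelated partner for CMV, such as EF1α.

Here each genome has just one cassette. Neither gene is flanked by related promoters, and the viruses were never amplified together. They will first meet in cells that do not support their growth. That deletion route is absent, so I can keep both promoters and dose from the titres in the ordinary way.

1. I will confirm that the tubes match the release records and that both titres were obtained by the same method.
2. I will count cells in a spare well on the day of transduction.
3. For each virus, I will calculate volume as cell number times the desired infectious units per cell, divided by titre. For example, 200,000 cells at 20 units per cell would need 4 microlitres of a stock containing one billion units per millilitre.
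4. I will try a small range of receptor doses at receptor-to-accessory vector ratios of 3:1, 1:1 and 1:3, topping up with empty vector to keep the total load equal. Untreated cells and each virus alone will serve as controls.
5. After about two days, I will check viability, blot for both proteins and measure specific binding.
6. I will scale up the lowest dose that gives a reproducible signal in healthy cells.

Some cells will receive only one virus, particularly at low doses. That is acceptable for preparing pooled membranes as long as the binding signal is adequate. I can seed the pilot plate today with the existing stocks.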